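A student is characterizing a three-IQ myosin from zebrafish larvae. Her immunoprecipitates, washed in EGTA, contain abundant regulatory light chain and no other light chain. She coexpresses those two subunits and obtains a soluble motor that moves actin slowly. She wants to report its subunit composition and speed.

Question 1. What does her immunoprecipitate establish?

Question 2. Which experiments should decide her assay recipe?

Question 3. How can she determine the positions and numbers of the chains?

Answer 1. Washed beads retain the chains that dissociate slowly, and adjacent IQ motifs can have different partners and affinities. She has identified a tight binder, which might occupy just one site. Calmodulin could occupy the other two in the functional motor, even in EGTA, and leave no trace after washing.

Answer 2. She should run matched pulldowns in 1 mM EGTA and 1 mM calcium, with controls lacking the motifs. Hits from either buffer go forward, and calmodulin goes forward regardless. She should then coexpress heavy chain, regulatory chain and calmodulin, adding free calmodulin during purification.

The deciding experiment is to titrate each chain into gliding assays, alone and with the other, using about 0–10 µM calmodulin. She fits v = v0 + (vmax − v0)C/(EC50 + C), where C is added concentration, v0 is speed without additions, vmax is the plateau, and EC50 gives half the increase. Rescue points to empty sites. If extra regulatory chain undercuts rescue by calmodulin, it is probably competing for those sites. She should then provide it by coexpression alone and assay in saturating calmodulin.

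Better recovery in calcium is no reason to assay in calcium, which can strip calmodulin and slow movement. This pattern is not established for myosins generally, and she can omit supplements if her motor proves fully occupied and unresponsive.

Answer 3. She can fuse each motif to a soluble carrier and coexpress it with each candidate. One-to-one copurification marks a tight site, but a negative result excludes nothing.

Pelleting the motor with actin removes free chains, allowing their bound ratio to be measured against purified standards of each. Calibrating heavy chain against albumin is unreliable. The total comes from the complex's mass, measured by size exclusion with multiangle light scattering after gentle crosslinking in a glycerol gradient. Similar chain masses make both measurements necessary.

Finally, she should verify IQ-dependent recruitment in cells, since a motor carrying a nonnative set can also run at full speed.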